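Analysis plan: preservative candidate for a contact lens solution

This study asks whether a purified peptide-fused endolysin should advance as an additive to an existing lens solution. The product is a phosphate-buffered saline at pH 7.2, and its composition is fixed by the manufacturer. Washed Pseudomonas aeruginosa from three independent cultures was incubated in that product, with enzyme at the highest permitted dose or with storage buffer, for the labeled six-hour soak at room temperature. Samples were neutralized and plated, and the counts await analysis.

Viable counts show how well an endolysin fusion kills in the particular liquid used for the assay. That becomes a problem when a buffer picked for convenience is used to judge the enzyme in general, since another buffer, pH or exposure time may reveal substantial killing. Here the liquid is the product itself, its composition cannot change, and the exposure matches the label. Activity in HEPES or alkaline Tris would not alter the decision, so the counts will be analyzed as collected.

For each culture, we will calculate log10(control CFU/treated CFU) at six hours, after checking that the control remained viable. Plates without colonies will be assigned the detection limit, and the resulting reductions will be reported as minimum values. We will present all three reductions with their mean.

The candidate will advance to further product testing if every culture shows at least a one-log reduction. Otherwise it will be rejected for this lens solution, and the conclusion will name the formulation, strain, dose, temperature and soak time.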